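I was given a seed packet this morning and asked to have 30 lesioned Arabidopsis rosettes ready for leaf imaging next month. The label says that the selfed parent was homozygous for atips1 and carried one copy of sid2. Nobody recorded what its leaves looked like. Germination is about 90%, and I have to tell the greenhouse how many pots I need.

My answer hangs on the heterozygotes, since they make up half the packet. I think of sid2 as recessive, but that label comes from other traits and backgrounds. In atips1, a single mutant copy can keep the leaves clean. If I raised 40 plants expecting 30 with lesions, I would get around ten.

I'll therefore budget on a lesioned fraction of p = 0.25. To be about 97.5% sure, I need Np − 2√(Np(1−p)) to be at least 30, which takes 165 plants. Dividing by 0.9 gives 184 seeds, so I'll ask for 185 pots.

I shouldn't treat the dominance as settled for our stock, because it rests on just one pairing of alleles. I'll genotype a subset early and watch whether the heterozygotes stay clean. Plain atips1 goes alongside, with identical light, day length and age at transfer, since late induction also reduces lesions.

If anyone wants the leftover clean plants as double mutants, I'll genotype those first. I expect two in three to still carry a working SID2.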